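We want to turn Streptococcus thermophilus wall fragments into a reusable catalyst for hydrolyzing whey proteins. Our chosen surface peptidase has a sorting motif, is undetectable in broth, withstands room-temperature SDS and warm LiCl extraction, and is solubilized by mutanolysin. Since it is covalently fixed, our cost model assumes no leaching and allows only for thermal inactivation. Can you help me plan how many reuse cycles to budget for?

Test the attachment before you budget, because your zero-leaching assumption rests on it. Your results establish a tight association. A protein can give all four of them without any sortase, since two washes cannot break every non-covalent contact and dissolving the wall releases whatever it held.

First, disable the peptidase's sorting motif, or use a host with no sortases. Process that strain alongside your current one, comparing broth, buffer, SDS, LiCl and mutanolysin fractions at equal cell equivalents. Redistribution into broth or washes supports motif- or sortase-dependent anchoring, even with a strong residual digest band.

An unchanged distribution leaves the matter open. In that case, boil a sample of purified walls in SDS, wash and digest them, and blot for the peptidase. Do not rely on activity after boiling. Mass spectrometry of the peptidoglycan-linked peptide would give direct proof.

Then run pilot cycles in whey, measuring both remaining activity and enzyme lost to the liquid. Budget for the number of cycles that stay above your minimum activity, keeping a leaching term unless those measurements show it is negligible.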